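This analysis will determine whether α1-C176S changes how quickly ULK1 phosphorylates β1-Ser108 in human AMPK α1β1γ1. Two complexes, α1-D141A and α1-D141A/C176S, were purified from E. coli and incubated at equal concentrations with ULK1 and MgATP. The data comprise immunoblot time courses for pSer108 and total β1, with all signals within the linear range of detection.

Starting phosphorylation would need matching if the complexes were catalytically competent, because wild-type autophosphorylates Ser108 in bacteria whereas C176S, although activatable, does not detectably do so. Here both carry kinase-dead D141A, so neither can autophosphorylate and both start unmodified at this site.

We will therefore compare the time courses directly. We will divide pSer108 by total β1, fit the early linear portion of each course, and report the ratio of slopes with its 95% confidence interval. A reproducible difference will be attributed to the substitution.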